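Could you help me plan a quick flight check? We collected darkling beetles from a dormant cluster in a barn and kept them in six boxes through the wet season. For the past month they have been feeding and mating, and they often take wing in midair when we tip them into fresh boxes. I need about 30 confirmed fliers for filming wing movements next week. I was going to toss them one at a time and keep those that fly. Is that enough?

Toss each beetle individually and keep the ones you see flying under their own power. That observation is all the confirmation you need.

Tossing misleads when beetles are dormant and do not respond, so that capable fliers appear flightless. Dormant beetles that avoid wetness are better placed on a wet earthen tile standing in water, which gives them a reason to fly off. Yours have resumed feeding and mating, and they already take wing when they fall. The response that a toss relies on is plainly there, so go ahead as you intended.

1. Work in a mesh tent or a small closed room, with a soft cloth below, so that you can recover the beetles unharmed.
2. Use the temperature and time of day at which you have seen them fly during box changes. Aim to film under the same conditions.
3. Take adults from all six boxes, passing over any with visible damage that would spoil the footage.
4. Toss one beetle gently upward, using about the same height each time. Count it as a flier if it beats its wings and holds or gains height, or clearly flies away. Opening the wing cases during a fall does not count.
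5. Decide beforehand how many attempts to allow. Three, with a short rest between them, is a reasonable working choice.
6. Move each flier to a labelled container with its usual food and litter. Record the others as "no flight observed" and hold them apart so that you do not test them again by accident.
7. Continue until you have 30 fliers and a few spares, then let them rest before filming.

In your methods, say that the filmed animals were active adults selected for flying when tossed. The check does not measure how long they can stay airborne, so plan on short takes at first.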